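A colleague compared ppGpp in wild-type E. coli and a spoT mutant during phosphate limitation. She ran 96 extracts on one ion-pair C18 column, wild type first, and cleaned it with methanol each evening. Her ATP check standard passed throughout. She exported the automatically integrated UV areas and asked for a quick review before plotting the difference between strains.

The comparison needs checking because the mutant ran last. By 30–50 injections, ppGpp can develop a flat component that integration misses, even while ATP passes. Divalent metals are probably responsible, and methanol removes them poorly. If the column permits pH 8, wash with 50 mM EDTA, pH 8.0, between 5% acetonitrile rinses, and see whether a ppGpp standard sharpens. Then rerun with strains interleaved, washing about every 20–25 injections. Should spiked extracts still give poor peaks, quantify ppGpp and pppGpp separately by anion exchange.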